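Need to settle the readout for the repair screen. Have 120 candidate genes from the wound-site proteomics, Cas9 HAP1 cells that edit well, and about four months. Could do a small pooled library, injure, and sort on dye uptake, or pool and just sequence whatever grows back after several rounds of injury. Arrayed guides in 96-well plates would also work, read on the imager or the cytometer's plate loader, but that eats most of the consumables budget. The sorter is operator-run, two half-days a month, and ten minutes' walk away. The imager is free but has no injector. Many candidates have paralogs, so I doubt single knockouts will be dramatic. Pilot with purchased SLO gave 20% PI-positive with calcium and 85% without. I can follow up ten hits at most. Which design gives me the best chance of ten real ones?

I'd go arrayed and read it on the cytometer's plate loader. Modest effects need tight timing and replication, and 120 genes is few enough to give you both.

- Combine two or three guides per gene in one well. That fits on two or three plates, each with eight scattered safe-locus cutting controls, uninjured and calcium-free wells, and a positive control such as PDCD6 (ALG-2), if it works in your pilot.
- Titrate SLO until 30 to 40% are PI-positive with calcium, where small shifts show better. Buy one lot and freeze single-use aliquots.
- Assay about seven days after editing. Bind toxin on ice, warm in a 37°C bath for 2 minutes with calcium, then chill and add PI. Longer recovery may let slow cells catch up. Check a control plate for drift during reading.
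- Gate at the upper edge of the uninjured peak, since partly resealed cells can be dim enough to pass as repaired under a valley gate. Short recovery and tight gating may not help in every system, so first compare both gates at 2 and 10 minutes across SLO doses, and keep whatever best resolves your positive control.
- Mix dye-labeled control cells into every well, so the internal comparison cancels dose and timing errors. Match their ploidy, since HAP1 cells drift diploid.
- Run three independent replicates with different layouts, and rank on effect size and consistency.

Allow a month for setup, a month for screening, and the rest for confirmation. Reserve money to retest the top 20 with independent guides, adding paralog double knockouts where the pairing is obvious. Choose your ten after a dose response with and without calcium and a second injury, such as scraping, to weed out genes that only alter toxin binding.

If the array would leave nothing for confirmation, use the pooled sort, with six guides per gene, 100 control guides, at least 1,000 cells per guide and three replicates. A fixable viability dye lets you injure and fix at your bench, so the walk and sorter schedule stop mattering. Then array only the top 20.

I'd skip regrowth, which also selects for growth rate and toxin resistance.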